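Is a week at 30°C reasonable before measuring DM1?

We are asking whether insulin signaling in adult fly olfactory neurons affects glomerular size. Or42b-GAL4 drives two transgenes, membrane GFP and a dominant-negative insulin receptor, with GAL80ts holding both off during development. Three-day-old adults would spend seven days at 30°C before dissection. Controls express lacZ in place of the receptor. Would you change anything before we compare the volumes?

Best answer: I would run it as written. The time to soften this kind of shift is when the neurons express tetanus toxin, because high levels can damage their axons, particularly in young flies, and the damage can pass for a size phenotype. Your driver makes only GFP and an altered insulin receptor, so that reason for aging the flies and lowering the temperature does not apply. Induce fully at 30°C, keep the lacZ flies in the same incubator, outline DM1 with the genotypes hidden, and compare the raw volumes.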